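Dear colleague,

A low antibody reading from salmon mucus is easily mistaken for a weak immune response. If the mucus was collected on gauze, though, some antibody probably never left the fabric. Medical wipes preserve that reading much better.

Similarly, an enzyme that rearranges sugar chains can seem to dislike cellulose when it is probably just stuck to it, and plenty of albumin improves matters. In both, binding to a material can pass for biology.

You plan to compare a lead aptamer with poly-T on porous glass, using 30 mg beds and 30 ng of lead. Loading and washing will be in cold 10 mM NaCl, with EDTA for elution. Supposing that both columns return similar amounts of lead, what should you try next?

Think about how much surface each ion encounters, since enough loose contacts can hide a selective one. Your glass and DNA backbone could hold lead as those fibres seem to hold protein. The control would then read high, and you might discard a sound aptamer.

Your counterpart to albumin must work on ions. DNA sorbents in weak monovalent salt tend to keep divalent metals on any sequence, so lowering the salt further is unlikely to help. Load in 5 mM MgCl₂ at pH 6.0 and wash with 5 mL, both at 4 °C. Sepharose then yields about 80% of the lead with aptamer and 10% with control DNA. Glass needs its own test, so add cadmium and cobalt, assay every fraction, and check that they wash out while lead stays mainly on the aptamer column.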